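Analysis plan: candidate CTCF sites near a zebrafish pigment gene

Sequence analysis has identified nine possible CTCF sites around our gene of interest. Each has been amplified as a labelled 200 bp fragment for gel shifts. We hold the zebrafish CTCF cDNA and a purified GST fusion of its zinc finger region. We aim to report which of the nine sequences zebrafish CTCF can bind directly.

No candidate will be rejected using the finger fusion alone. In Drosophila, the isolated eleven fingers can miss sites that complete CTCF binds, possibly because other residues contribute or the fragment folds poorly. This does not establish that fish CTCF behaves likewise, so we will check by running both constructs.

We will express the complete coding sequence as a GST fusion in E. coli, which yields active protein for fly CTCF, and verify its integrity. Every probe will receive equal molar amounts of each construct in separate reactions, using pmol = ng / mass in kDa. Controls will comprise GST alone, an established site and unrelated DNA.

Provided these controls behave, a probe shifted only by the complete protein will count as bound. Motif mutation will settle any doubt about specificity. A negative call will require no shift across a full-length titration that shifts the established site. If we cannot obtain active full-length protein, unshifted candidates will be reported as unresolved. Claims about occupancy in embryos will await chromatin immunoprecipitation.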